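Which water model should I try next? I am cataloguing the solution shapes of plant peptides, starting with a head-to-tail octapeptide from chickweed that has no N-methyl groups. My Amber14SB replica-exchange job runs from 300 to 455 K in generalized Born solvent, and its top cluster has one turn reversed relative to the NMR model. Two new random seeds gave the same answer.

Keep your water model for now. Reversing that turn may take two neighboring ψ angles moving at once, which can be rare with Amber14SB even at 455 K. New seeds leave that barrier intact, so they can reproduce the same trap.

Find which φ, ψ and ω angles differ from the NMR model and trace them through continuous replicas. If they never switch, or switch once without returning, your populations have not equilibrated.

The most useful next job is a hotter ladder with the same force field and solvent. Go high enough to see repeated crossings, and watch whether the reversed turn fades at 300 K. In separate jobs, try simulated tempering and borrow the ψ parameters from Amber96. Question the model's energetics if the turn still wins while crossing freely. Until then, call trapping likely but unconfirmed, since detailed evidence for this mechanism is thin.

For your catalogue, run both force fields with both samplers, cluster equal numbers of their 300 K frames together, and use the biggest cluster's centroid. Protocols tend to share the native fold and make different mistakes, so this guards against one unlucky choice.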